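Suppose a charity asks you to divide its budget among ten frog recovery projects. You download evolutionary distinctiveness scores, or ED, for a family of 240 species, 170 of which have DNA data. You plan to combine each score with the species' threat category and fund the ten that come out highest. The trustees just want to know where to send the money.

First ask how the other seventy got scores. Genus averages can run over a third high, and sharing out relatives' ED can lose a third to a half. Adding threat categories softens these errors, but grants can still change hands. So fix the dated molecular tree's topology, place missing frogs within their genera, and sample many complete trees. On each, sum branch length divided by descendant species from root to tip. Build your priorities on the medians. Labs disagree about these biases, so check yours by plotting published against recalculated scores.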